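Biotin tagging lets researchers fish one cell type's proteins out of fixed brain. Sections colour-stained to check the tagging are often discarded as spoiled. Yet those stained with Deep Space Black give much the same protein profile as unstained ones, probably because hot detergent frees the tag. Material can look ruined while the small part that we detect remains usable.

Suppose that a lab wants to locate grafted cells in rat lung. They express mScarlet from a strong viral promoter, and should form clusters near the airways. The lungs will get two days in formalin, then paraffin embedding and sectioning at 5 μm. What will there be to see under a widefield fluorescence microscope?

Here too, a treatment invites us to write off a signal unseen. Embedding corresponds to the colour stain, and fluorescence to the tag. The chemistry differs, but a cell crammed with reporter probably needs only a fraction to keep glowing. Answering "nothing without antibodies" could turn an hour's job into two days.

Strongly expressed mScarlet can stay visible in paraffin sections of mouse lung. Rat grafts may follow suit, but labs report mixed results. Dewax a section, rehydrate it, mount it with the nuclear dye DAPI, and image it beside ungrafted lung. Skip heat retrieval, which may erase the glow. Check a known graft against an immunostained adjacent section, and use antibodies wherever the signal is weak or absent.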